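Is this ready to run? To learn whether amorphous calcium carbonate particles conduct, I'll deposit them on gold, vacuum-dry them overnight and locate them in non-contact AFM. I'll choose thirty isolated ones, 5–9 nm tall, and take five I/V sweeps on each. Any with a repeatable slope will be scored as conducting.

The scoring rule assumes that current across a tiny gap must be carried by whatever sits in it. But a stray path can give a slope too, and a steady one gives it every time.

With your tip under 10 nm from the gold, you could score insulating particles as conductors. Leakage can extend to roughly 20 nm, far past tunnelling range, even after drying. Its cause is unknown, and some labs find a much shorter reach, so measure yours first.

Add vaterite and gold reference particles spanning your heights and beyond, with the same substrate, tip type and settings. For every sweep, plot the near-zero-bias slope against the tip's height above the substrate. Score only points above the height where vaterite drops into the noise and gold still conducts. If none qualifies, call the single particles inconclusive and measure thicker, continuous pieces.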